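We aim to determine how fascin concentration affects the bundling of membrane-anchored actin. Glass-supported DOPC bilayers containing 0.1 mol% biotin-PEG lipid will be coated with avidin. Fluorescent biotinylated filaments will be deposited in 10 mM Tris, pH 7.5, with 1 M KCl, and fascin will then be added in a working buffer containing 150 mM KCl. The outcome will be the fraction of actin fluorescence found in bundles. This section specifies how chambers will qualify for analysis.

Load the filaments at 50 mM KCl instead of 1 M, and confirm that they remain at 150 mM before adding fascin. On avidin-coated supported bilayers at pH 7.5, biotinylated actin builds a dense layer within minutes at 50 mM, whereas ten minutes at 1 M leaves almost none. The proposed loading would give us too little actin to score.

Chambers will be prepared as follows.

1. We will coat each bilayer with avidin and rinse away the excess.
2. We will use phalloidin-stabilised filaments with one monomer in six biotinylated, diluting a 2 µM stock 4–40-fold in loading buffer to avoid tangles.
3. We will deliver about 200 µL to each 1 mL chamber through a cut tip and wait about ten minutes, repeating until density levels off. This usually takes two to five additions.
4. We will rinse with five to ten chamber volumes of loading buffer.
5. We will count filaments by total internal reflection fluorescence, where flat ones appear as lines. Dots will be inspected in widefield to identify filaments held at one point.

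The concentration at which avidin loading begins to fail is unsettled, so a pilot will precede the fascin series. Chambers will be loaded for ten minutes at 50 mM or 150 mM KCl, each paired with a chamber blocked with free biotin after coating. Each will be rinsed in its own loading buffer and counted. A covered control will be read as nonspecific binding, and we will try neutravidin first. If every chamber is sparse, we will check the reagents and then try neutravidin.

If 150 mM gives good coverage and an empty control, we can simplify the procedure by using it throughout. If only 50 mM passes, we will load there, exchange into working buffer and recount, because binding on avidin stays sensitive to salt after loading. If filaments are lost, we will try neutravidin. If they remain, chambers prepared that way will enter the bundling analysis.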